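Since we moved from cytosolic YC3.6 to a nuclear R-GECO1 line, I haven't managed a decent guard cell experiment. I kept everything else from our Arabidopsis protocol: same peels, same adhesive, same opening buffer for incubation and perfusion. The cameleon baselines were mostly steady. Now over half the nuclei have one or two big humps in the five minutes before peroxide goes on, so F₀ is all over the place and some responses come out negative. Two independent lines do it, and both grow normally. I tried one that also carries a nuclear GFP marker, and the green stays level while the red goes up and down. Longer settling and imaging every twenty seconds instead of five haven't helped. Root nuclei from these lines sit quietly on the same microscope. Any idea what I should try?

My best bet is that the humps are real transients driven by the calcium in your opening buffer. As little as 20 µM CaCl₂ can set guard cell nuclei firing, even with 50 mM KCl. Your steady YC3.6 baselines could reflect either the compartment or the sensor, since R-GECO1 gives much larger signal changes. Level GFP argues against movement or focus drift, while quiet roots and two healthy lines point to the guard cells and their conditions.

Open the stomata in your full buffer, then record the five-minute baseline in the same buffer without added CaCl₂. To confirm the cause in your setup, record untreated peels for 15 minutes in your usual buffer, then with no added calcium, then in the usual buffer again. Humps that disappear and return implicate external calcium. You shouldn't need a chelator, but if the result is unclear, check for carryover and include 0.5 mM BAPTA in the middle step, as EGTA works poorly at acidic pH.

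Deliver peroxide in the baseline buffer, since restoring calcium adds a second stimulus. Keep the time without calcium short and check that peroxide still gives a response, because that also depends on calcium entry. If you have to add calcium back with it, compare against calcium restoration alone.

Next I'd suspect flow or a change in light or CO₂ between incubation and imaging. Compare flow on and off, and settle peels under the recording light and flow. R-GECO1 is also pH sensitive, so if the humps survive chelation, check with a nuclear cameleon or pH reporter. Leave the GFP excitation off for routine runs, since blue light can brighten R-GECO1 independently of calcium.

If the cells keep firing, record 15 minutes of baseline and take F₀ from the quiet stretches or the lowest 20% of values. Your negative responses probably come from humps inflating F₀, so this may rescue existing recordings too. Compare integrated signal over equal periods before and after peroxide against a buffer-only switch, and keep the active nuclei in, since dropping over half would bias the result.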